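Two-colour imaging is supposed to show how thoroughly two peptide building blocks mix within a fiber. However, the answer can change with which block wears which dye, probably because the dyes perturb their interactions unequally. Imaging more fibers cannot remove that bias.

Deletion experiments are supposed to show which part of a protein binds DNA. But a tag harmless to the whole protein can weaken the truncated one, probably by masking a secondary contact. In both cases, a label's effect depends on its bearer.

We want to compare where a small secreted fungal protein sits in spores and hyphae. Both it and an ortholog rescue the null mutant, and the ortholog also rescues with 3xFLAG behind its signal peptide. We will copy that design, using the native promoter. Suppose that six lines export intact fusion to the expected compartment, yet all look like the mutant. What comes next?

One attachment is being treated as neutral on two molecules, although it may upset interactions in only one.

- The two orthologs match the two building blocks, or the whole and truncated proteins.
- The 3xFLAG matches the dye or the tag.
- Screening more lines matches imaging more fibers.

The native fusion is probably inactive, so further screening would waste time. These cases share a pattern only, since the fungal mechanism is unknown.

Proteins interchangeable in complementation need not accept the same tag, and proper export is no proof of activity. Change the construct: test a single Strep tag and another position, measuring rescue against wild type, mutant and untagged complement. Partial activity, or none, may be all you get. In that event, image spores and hyphae with the functional tagged ortholog, identified as a surrogate. Check both stages by fractionation and western blotting of untagged native protein, controlling for compartment purity and cell breakage.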